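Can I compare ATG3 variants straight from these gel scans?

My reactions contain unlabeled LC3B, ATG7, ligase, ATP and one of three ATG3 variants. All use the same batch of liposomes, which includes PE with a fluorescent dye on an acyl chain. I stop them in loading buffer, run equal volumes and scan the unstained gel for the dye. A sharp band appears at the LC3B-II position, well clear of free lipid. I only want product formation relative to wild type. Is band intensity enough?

Yes, it is enough with your readout.

Loading complete reactions causes trouble when the band is detected through its protein, as with Coomassie. ATG7 and ATP convert some LC3B to a soluble AMPylated intermediate, which can travel alongside LC3B-II and be counted as product. In that situation you would pellet the liposomes, compare equal shares of the two fractions and use a reaction without ATG3 to expose the intermediate.

Your signal comes from the lipid. AMPylated LC3B carries no PE and hence no dye, so it adds nothing to the scan even if it sits in exactly the same place. You can skip the ultracentrifuge and analyze the gels you already have.

Draw an identical box around each band, subtract the local background and make sure the detector was not saturated. Then divide each variant's signal by the wild-type signal from the same gel and incubation time, and average over independent reactions. If you want the ratios to reflect rates, use a time at which product is still accumulating linearly.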